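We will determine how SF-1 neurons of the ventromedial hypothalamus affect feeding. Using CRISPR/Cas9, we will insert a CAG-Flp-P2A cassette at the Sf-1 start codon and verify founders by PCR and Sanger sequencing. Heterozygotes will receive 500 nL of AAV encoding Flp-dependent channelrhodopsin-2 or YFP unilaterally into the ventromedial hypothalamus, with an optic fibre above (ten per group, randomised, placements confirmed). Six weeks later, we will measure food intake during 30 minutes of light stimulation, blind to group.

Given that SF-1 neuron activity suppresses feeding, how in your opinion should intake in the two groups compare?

A knock-in driver is specific because the endogenous promoter controls the recombinase. This cassette brings its own promoter, CAG, which is strong and active in nearly all cell types, so Flp should be expressed broadly despite sitting at Sf-1. PCR and sequencing will confirm the insertion without revealing this.

Flp in distant brain regions would matter little, since virus and light are local. Here, however, it will also be present in SF-1-negative cells at the injection site, and 500 nL is likely to spread into the arcuate, tuberal and lateral hypothalamus. Light could then recruit neurons that drive eating, including AgRP neurons, alongside those that suppress it. The YFP group does not control for this.

Selective stimulation should reduce intake relative to YFP, but in these mice intake could fall, rise or stay unchanged, and no outcome could be assigned to SF-1 neurons. Remove CAG so that the native promoter drives Flp-P2A, and confirm that viral expression coincides with SF-1 before testing feeding.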